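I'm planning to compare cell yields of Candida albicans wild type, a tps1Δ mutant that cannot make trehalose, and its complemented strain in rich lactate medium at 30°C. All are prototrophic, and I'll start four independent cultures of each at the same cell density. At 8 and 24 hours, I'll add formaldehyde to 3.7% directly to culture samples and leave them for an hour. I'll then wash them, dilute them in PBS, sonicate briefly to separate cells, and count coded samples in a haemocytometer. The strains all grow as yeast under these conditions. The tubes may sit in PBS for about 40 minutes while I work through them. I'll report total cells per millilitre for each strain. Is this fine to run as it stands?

What could make these counts differ between strains without a real difference in yield? The wait in PBS is the first candidate. Trehalose protects cells against stress, so a live tps1Δ mutant might tolerate washing, starvation or sonication less well than wild type. But these cells will have spent an hour in 3.7% formaldehyde before any of that happens. They will not be dividing or depending on a stress response, and the readout is total cells, so viability is irrelevant. Forty minutes in buffer should do nothing to the number.

Could the fixative itself burst the mutant, or let it finish another division? It goes straight into the culture sample, at a concentration that stops yeast quickly, and the cell wall keeps the fixed cells recognisable. Rich medium will consume some formaldehyde, but there should be ample excess. I see no good reason to expect selective loss.

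Next I wonder about the growth conditions. From what I know of this mutant, its serious troubles involve fermentable sugars and higher temperatures. Lactate at 30°C avoids those, and any remaining growth defect is part of what is being measured. Prototrophy removes differences in nutritional markers, and the complemented strain tests whether a defect belongs to TPS1.

Hyphae or clumps would make cell numbers hard to compare, but all the strains grow as yeast here, and brief sonication deals with cells that stick together. Settling during the wait is reversed by the ordinary mixing before loading a chamber. Washing can lose some cells, although I have no particular reason to expect enough strain bias to matter. Coding protects against selective counting, and four independent cultures will show the variation.

Lastly, the mutant might differ in cell size or might not have plateaued by 24 hours. That would affect a claim about biomass or final carrying capacity, but the report is simply cells per millilitre at two stated times.

I am confident this is fine to run as it stands, including the wait in PBS.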